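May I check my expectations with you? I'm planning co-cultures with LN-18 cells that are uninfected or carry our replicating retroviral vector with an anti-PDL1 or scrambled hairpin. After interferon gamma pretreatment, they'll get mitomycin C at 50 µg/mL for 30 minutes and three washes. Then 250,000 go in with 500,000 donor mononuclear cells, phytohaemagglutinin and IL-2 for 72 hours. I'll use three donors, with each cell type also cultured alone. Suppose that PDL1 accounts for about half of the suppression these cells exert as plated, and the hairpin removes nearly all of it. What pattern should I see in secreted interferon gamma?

I first want to know what separates the silenced cells from their comparators. Interferon gamma pretreatment induces more than PDL1, including HLA molecules and potentially IDO, which suppresses T cells by depleting tryptophan. But all three LN-18 populations receive it, and the supposed half share already describes the cells as plated. Those other effects belong to the remaining suppression. They limit how far I could generalise to unprimed cells, but they would only erase the rescue if they drove secretion to the floor by themselves, which contradicts the premise.

Next I wonder about carryover, which would not cancel against mononuclear cells cultured alone. Leftover interferon gamma would inflate the reading, while leftover mitomycin C could depress it. Three washes should dilute free material by thousands of times or more, leaving little interferon beside what phytohaemagglutinin and IL-2 induce, and the LN-18-only wells will check that. Any drug leaching from the cells should be similar across co-cultures, so it could contribute to the residual suppression without creating a hairpin-specific difference.

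Finally, infected cells differ from uninfected ones in carrying a replicating vector, which might alter their behaviour or reach activated T cells. The scrambled vector shares those properties, and spread over 72 hours is unlikely to silence enough PDL1 in the mononuclear cells to rival the established knockdown. That makes scrambled my main comparator.

I would therefore expect high interferon gamma from stimulated mononuclear cells alone, similarly reduced levels with uninfected and scrambled LN-18, and a partial rescue with the anti-PDL1 hairpin, recovering about half the gap. As an illustration, if the stimulated cells alone give 100 and both control co-cultures give 30, the knockdown should give roughly 60 to 65, or about 55 if the suppressive effects multiply. LN-18 alone should be near background. Absolute levels will vary between donors, but that ordering should hold within each.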